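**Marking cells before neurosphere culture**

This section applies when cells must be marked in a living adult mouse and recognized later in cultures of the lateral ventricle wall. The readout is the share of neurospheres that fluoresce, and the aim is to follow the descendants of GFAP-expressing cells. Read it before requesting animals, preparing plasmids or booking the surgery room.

1. Induce GFAP-CreERT2 reporter mice with tamoxifen, because this labels the sphere-forming lineage, along with deeper astrocytes.
2. Do not substitute ventricular electroporation. It mainly marks the ependymal layer and yields essentially no labeled spheres, even with a GFAP promoter and an eight-week wait.
3. Count only full-sized spheres that survive passaging. Electroporated cells can mislead you by making a few neurons in vivo and short-lived clusters of 5-10 cells in culture.
4. Pilot any alternative against tamoxifen in about three mice each, because the evidence behind this rule is limited.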